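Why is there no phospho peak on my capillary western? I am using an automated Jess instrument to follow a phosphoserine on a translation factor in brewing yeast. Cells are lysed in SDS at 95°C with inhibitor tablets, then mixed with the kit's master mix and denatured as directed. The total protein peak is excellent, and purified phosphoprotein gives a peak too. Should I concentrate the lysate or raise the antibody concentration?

Check the lysis before doing either. Capillaries depend on the epitope surviving preparation just as membranes do. Hot SDS extraction can leave a protein readily measurable yet silence its phospho signal, even with inhibitor tablets, and extra antibody cannot restore a lost epitope.

Take two frozen pellets from the same flask. Treat one as you do now. Bead-beat the other with 0.5 mm glass beads in a cold, instrument-compatible Triton buffer with inhibitors, resting it on ice between three one-minute cycles. Add master mix and divide it, **skipping the kit's heating step for one aliquot**. Otherwise you have no unheated sample.

Run all three at matched concentrations and compare phospho peak area divided by total peak area. Check that the unheated protein still resolves properly.

If only the unheated aliquot gives a peak, leave heating out. If both bead aliquots do, something else in your original extraction is suspect. Validate any new peak with phosphatase treatment or a site mutant.

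I am extrapolating from limited evidence on conventional blots, so switch only if your own run supports it.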